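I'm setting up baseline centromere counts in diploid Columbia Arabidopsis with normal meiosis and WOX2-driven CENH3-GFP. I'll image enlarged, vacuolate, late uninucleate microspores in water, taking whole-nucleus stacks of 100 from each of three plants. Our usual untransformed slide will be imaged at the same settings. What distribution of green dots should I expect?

Whenever you count fluorescent spots in living cells, ask whether the cells make similar spots themselves, since these would be scored as label. Arabidopsis meiocytes, tetrads and young microspores can have a green autofluorescent dot that imitates a centromere. It can only affect counts taken before it disappears, at the mid-uninucleate stage.

Your spores are past that point. They're also old enough to show WOX2-driven signal, while still having one decondensed nucleus, which makes late uninucleate the right stage to count. Labs' observations vary, but a look at the untransformed slide you already plan will check this in your material.

Go ahead as written, with nothing subtracted. Expect five dots in roughly 85% of spores, four in most of the rest, and occasionally three. Those shortfalls probably reflect merged centromeres, so don't read them as chromosome loss.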